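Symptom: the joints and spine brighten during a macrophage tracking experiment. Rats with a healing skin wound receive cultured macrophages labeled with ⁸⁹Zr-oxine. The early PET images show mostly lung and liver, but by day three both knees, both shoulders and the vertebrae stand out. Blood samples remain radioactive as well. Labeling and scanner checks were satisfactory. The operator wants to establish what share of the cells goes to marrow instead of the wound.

Likely cause: Dying macrophages are releasing zirconium, which passes through blood into bone. Injecting killed cells or free isotope can support this diagnosis but will not correct the images.

Remedy: Repeat with deferoxamine on board from the outset, since late treatment recovers little from bone. The mouse regimen is 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until scanning ends. That dose is not established for rats, so obtain approval and pilot clearance and tolerability, alternating legs. For ⁶⁸Ga labels, oral deferiprone is more effective.

Verification: Retain an unchelated group to estimate how much signal is removable, and give free ⁸⁹Zr with and without drug to measure the remainder. Expect most of the false uptake to go. Viable cells apparently stay labeled, but compare retention in drug and buffer, with lysed cells as a release control. Check blood against donor-specific qPCR, and count marrow separately from bone.

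Cautions: Persistent signal may be engulfed debris. Chelation may be unsuitable if renal function is poor or iron depletion alters healing or macrophage behavior.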